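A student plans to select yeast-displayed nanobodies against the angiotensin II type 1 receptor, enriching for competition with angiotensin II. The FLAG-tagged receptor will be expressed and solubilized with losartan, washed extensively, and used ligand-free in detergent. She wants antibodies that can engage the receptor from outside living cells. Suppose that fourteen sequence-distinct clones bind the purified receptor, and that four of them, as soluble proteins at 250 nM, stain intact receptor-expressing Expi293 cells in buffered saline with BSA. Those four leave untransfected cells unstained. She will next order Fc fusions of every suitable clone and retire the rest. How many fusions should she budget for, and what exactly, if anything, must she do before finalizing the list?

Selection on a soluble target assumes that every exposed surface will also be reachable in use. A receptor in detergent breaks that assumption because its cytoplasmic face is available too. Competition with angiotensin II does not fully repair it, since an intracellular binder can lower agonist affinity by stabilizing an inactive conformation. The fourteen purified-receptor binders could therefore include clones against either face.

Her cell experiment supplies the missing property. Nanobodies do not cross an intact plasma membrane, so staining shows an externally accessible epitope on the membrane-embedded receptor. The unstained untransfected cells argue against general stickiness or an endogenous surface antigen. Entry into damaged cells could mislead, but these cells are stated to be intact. So far I have assumed that the washed receptor and the receptor on cells present the same outer face. The positives do not need that assumption, but retiring the negatives does. Is it safe, when one receptor was made and solubilized in losartan and the other has never met it? A trace of retained drug, or a conformation peculiar to detergent, could select nanobodies that recognize cells only when an antagonist is bound. They would compete with angiotensin II and still fail her stain.

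Logic cannot say how common they are. Experimental evidence on this receptor, admittedly thin, suggests that they can be the majority despite thorough washing, for reasons still unsettled. Adding the drug back is the quick way to see, and it must be losartan itself, since a close analog may not support binding.

She should allow for well over four fusions, perhaps most of the panel. Before retiring anything, she should repeat the intact-cell stain with vehicle, losartan and a few other ligands, starting at 10 µM and keeping them present throughout. She should include similarly treated untransfected cells and order every specific binder.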